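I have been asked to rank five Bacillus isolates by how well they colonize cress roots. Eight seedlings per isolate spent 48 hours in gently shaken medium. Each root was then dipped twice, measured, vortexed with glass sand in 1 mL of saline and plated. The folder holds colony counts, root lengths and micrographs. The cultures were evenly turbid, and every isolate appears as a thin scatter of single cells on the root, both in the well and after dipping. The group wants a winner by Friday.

My first question is whether the plated roots still carried what grew on them. That becomes doubtful when a strain forms flocs and wraps the root in a thick biofilm. Much of that coat can slide off in the rinse, so a strong colonizer ends up with an ordinary count. In that case I would also test how well each isolate spreads from a colonized seedling to a sterile one.

These isolates stayed dispersed, though, and the micrographs show the same thin scatter on either side of the dips. There was no bulky layer to lose. The counts can answer the question, and a transfer experiment is unnecessary.

For each root, I will multiply colonies by the dilution factor and the 1 mL suspension volume, then divide by the plated volume in mL and the root length in mm. That gives colony-forming units per millimeter. I will take logs, average the eight seedlings and rank the isolates with confidence intervals. Friday's report will name the best colonizer in liquid culture, or a tie if the leaders cannot be separated.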